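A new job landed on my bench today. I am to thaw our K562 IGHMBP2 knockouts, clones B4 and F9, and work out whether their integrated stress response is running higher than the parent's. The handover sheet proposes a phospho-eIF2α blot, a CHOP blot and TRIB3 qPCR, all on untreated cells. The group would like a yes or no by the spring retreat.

What would I say if all three came back flat? I couldn't say no. These knockouts look flat by those assays while their ATF4 translation readouts sit a little high.

So I need the flow reporter, with mApple following ATF4's upstream open reading frames (uORFs) and EGFP as a separate reference. I'll keep transduction under 50%, sort everything alike and try overnight thapsigargin, remembering that this only proves I can see big responses.

The shift should be small, so I want four days of median red/green, each divided by that day's DMSO parent. Every line gets DMSO or the inhibitor ISRIB, 500 nM for 24 hours. Dosing only B4 and F9 would fool me, since the parent dips too. I also need IGHMBP2 restored with a TagBFP tag, versus TagBFP itself.

My bet is low-level eIF2α phosphorylation, but altered uORF reinitiation or weaker GFP translation could look similar. I'll plot green separately.

If red rises and both ISRIB and restoration significantly narrow the gap, my slide will say "consistent with mild activation." I'm ordering the reporter today.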